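How can a thoroughly infected cell be scored as uninfected? My reading on fluorescent reporter viruses explains it: cultured cells fuse, begin to die and go dark, some while still attached. Finding their clustered nuclei recovers them. The general point I take away is that a label maintained by the cell may fail just where the damage is greatest.

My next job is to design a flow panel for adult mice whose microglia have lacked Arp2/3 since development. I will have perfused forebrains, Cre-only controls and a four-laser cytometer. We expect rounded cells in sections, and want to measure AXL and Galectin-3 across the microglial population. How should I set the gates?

Any gate makes me depend on abnormal cells keeping their normal labels. CD11b would be my equivalent of the green fluorescence, and cells that lost it would drop out, probably making the mutants look healthier than they are. Mine needn't be dying, though, and a suspension offers no clustered nuclei to fall back on. I need a broader marker.

What I couldn't have deduced is that these reactive microglia can stay CD45-low while separating into CD11b-high and markedly CD11b-low groups. Nobody knows why. So I won't shift my gate toward higher CD45 or require bright CD11b. I'll take live CD45-positive singlets, exclude CD3, CD19, Ly6C and Ly6G, and locate CD11b background with a fluorescence-minus-one tube. If the split appears, I'll report each group's share, AXL and Galectin-3 per mouse.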